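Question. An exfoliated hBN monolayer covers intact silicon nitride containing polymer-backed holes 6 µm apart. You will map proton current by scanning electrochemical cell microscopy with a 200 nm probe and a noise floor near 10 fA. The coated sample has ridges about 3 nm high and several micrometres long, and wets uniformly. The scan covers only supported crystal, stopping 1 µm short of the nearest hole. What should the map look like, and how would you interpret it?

Model answer. The frame contains no opening, but the sheet has raised features long enough to reach one. A local probe registers current whenever a complete path exists, including a path that crosses the sheet and then runs beneath it out of view.

The ridges are wrinkles with cavities underneath. Where one meets a hole, protons may follow it to the polymer, probably through trapped water. Treating the whole frame as a blank would then overestimate the background, while calling the activity leakage would discard real transport.

I therefore expect about 10 fA on flat areas, possibly crossed by active lines along wrinkles connected to holes. These would appear roughly as wide as the meniscus, much broader than the ridges themselves. The evidence is too thin to promise such lines or predict their current or reach.

To interpret them, I would overlay the map on atomic force height and adhesion images of the coated sample, extended to include the surrounding holes. A line that follows a wrinkle to any hole supports channel transport, whereas unconnected activity calls for a search for damage or leakage. Only flat areas away from wrinkles would count as blank.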